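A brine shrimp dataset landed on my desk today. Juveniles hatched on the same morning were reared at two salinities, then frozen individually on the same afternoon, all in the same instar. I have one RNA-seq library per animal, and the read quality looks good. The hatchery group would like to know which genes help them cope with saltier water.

These animals could differ in how soon they would have molted. If salt slows them, a direct contrast will mistake molt genes for salt genes. I will borrow the Daphnia premolt markers kkv and nvd1, first checking in shrimp with observed molts that they behave similarly. Then I will overlay them on an expression PCA, define sub-stages, and compare salinities only within sub-stages where both are replicated. Taking PC1 of the markers' variance-stabilized counts as phase, I will test `~ phase + salinity` against `~ phase` by likelihood ratio, provided the groups' scores overlap.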